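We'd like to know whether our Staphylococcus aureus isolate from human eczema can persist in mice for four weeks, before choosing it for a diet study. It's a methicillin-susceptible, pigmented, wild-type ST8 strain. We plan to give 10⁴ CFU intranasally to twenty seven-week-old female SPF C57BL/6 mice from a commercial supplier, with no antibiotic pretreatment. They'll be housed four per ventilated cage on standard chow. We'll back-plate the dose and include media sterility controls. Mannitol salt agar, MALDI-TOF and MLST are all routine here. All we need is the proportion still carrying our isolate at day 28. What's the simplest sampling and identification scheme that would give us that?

The shortest scheme would be to plate noses at day 28 and confirm yellow colonies by MALDI-TOF. That separates S. aureus from mannitol-fermenting mouse commensals such as S. xylosus, but it only identifies your isolate if the animals had no other S. aureus. SPF status often does not exclude this species, and commercial colonies can carry mouse-adapted lineages persistently. Residents could both compete with your modest inoculum and be counted as successful colonization. Neither dose plates nor sterile media would reveal them.

Could the strain's appearance distinguish it? Pigment and methicillin susceptibility are shared by many resident strains, so neither helps, and selecting a resistant derivative would change the organism you are assessing. MLST is already available to you and will separate ST8 from the usual mouse lineages. Its blind spot is a resident ST8, which is why you need to know what was there before dosing.

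Sampling site matters too, since mice can retain S. aureus in the gut when little is recoverable from the nostrils. Excised nasal tissue plus faeces covers both reservoirs, and weekly sampling adds nothing to a single endpoint. Cage mates can also reinfect one another, so your twenty mice represent five independent groups. That is acceptable if the diet study uses the same housing, and simply means reporting the counts by cage.

I would culture a nasal swab and faecal pellet from every mouse before inoculation, using mannitol salt agar and MALDI-TOF, and start only with cages free of S. aureus. At day 28, plate nasal homogenate and faeces from each animal in the same way, then run MLST on one confirmed colony per positive site, examining more if it proves to be another type. Count a mouse as carrying your isolate when either site yields ST8. Resident carriage is only a possibility in your shipment, but with a negative baseline and a matching sequence type, I would have little doubt about whose strain you had recovered.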